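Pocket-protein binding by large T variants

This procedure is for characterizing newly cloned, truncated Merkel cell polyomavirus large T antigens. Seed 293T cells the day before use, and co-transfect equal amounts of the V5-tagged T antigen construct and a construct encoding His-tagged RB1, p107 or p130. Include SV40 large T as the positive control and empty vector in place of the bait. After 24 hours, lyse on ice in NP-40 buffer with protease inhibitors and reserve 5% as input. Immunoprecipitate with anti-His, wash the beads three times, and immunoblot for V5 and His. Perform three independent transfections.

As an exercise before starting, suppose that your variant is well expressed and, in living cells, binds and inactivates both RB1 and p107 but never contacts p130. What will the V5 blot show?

The host cells deserve attention first, because 293T cells already contain SV40 large T and adenovirus E1A, both of which occupy pocket proteins. Neither carries V5, so they could compete but could not produce a band. To erase the signal, they would have to occupy nearly all the bait, which is unlikely with both partners strongly overexpressed.

Lysis could also alter the associations. NP-40 on ice generally preserves LXCXE-mediated complexes through three washes, but without phosphatase inhibitors some p130 could become dephosphorylated and more receptive to binding. A false band would require substantial new affinity in a cold, diluted lysate. Since these proteins normally share the nucleus and fail to associate even there, that is unlikely.

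Finally, the anti-His antibody elutes with the sample. Its heavy chain, near 50 kDa, can run close to truncated large T and be detected by the secondary antibody. It would appear in the empty-vector lane too, and directly conjugated anti-V5 avoids the problem.

The V5 blot should therefore show the variant in every input where it was transfected, and in the RB1 and p107 immunoprecipitates, with nothing above background in the p130 or empty-vector immunoprecipitates. The two positive bands need not be equally strong. SV40 large T, if V5-tagged, should come down with all three pocket proteins, which, together with p130 recovery on the His blot, makes the negative lane meaningful.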